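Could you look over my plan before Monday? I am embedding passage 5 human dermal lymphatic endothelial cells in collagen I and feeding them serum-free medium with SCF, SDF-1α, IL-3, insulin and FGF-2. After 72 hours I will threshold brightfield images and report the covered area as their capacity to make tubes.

That number would count cords as tubes. With only those factors, these cells rarely open lumens, and their cords appear to come apart. As soon as the collagen polymerizes, give your medium plus forskolin, SB239063 and tubacin at 10 µM each and IBMX at 100 µM. Repeat that feed on day two. Hollow, branching networks should arise between days two and three, with no VEGF-C or phorbol ester needed. Verify lumens by confocal sectioning before scoring area. The benefit has not been quantified, so retain your original medium as a control.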